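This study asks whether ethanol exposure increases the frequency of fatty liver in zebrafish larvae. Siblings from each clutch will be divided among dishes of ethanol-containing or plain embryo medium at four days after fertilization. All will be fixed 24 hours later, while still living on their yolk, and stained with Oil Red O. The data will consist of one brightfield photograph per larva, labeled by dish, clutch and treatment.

Larvae will be collected at the end of exposure, as scheduled. Meal timing matters when larvae have been eating a high-cholesterol diet and fatty liver is judged by opacity in the living animal. In that setting, many responders look clear until they have gone about 48 hours without food. The larvae here are supported by yolk and receive no diet, so there is no last meal to wait out. Two additional days would only change their age and either lengthen the exposure or allow recovery.

Both treatments will be stained together and photographed with identical illumination, exposure and white balance. An observer unaware of treatment will classify each liver as positive or negative against reference images chosen beforehand. Larvae whose livers cannot be seen will be excluded and counted separately.

For each dish, we will divide positive livers by scorable livers. We will compare treatments within clutches, treating the dish as the experimental unit, and report the difference in steatosis frequency with a 95% confidence interval.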